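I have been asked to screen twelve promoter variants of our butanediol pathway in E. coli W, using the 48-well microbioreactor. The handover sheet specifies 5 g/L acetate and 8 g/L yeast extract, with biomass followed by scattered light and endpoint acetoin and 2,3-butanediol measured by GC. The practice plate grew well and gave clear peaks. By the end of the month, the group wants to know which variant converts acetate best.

Before I book the instrument, I need to know what feeds those peaks. With this much extract, cells can make almost as much diol without acetate, so I could end up ranking extract conversion. Acetate-free wells would show that, but subtracting them might leave nothing to rank. The medium has to change first.

1. I will use well-buffered mineral medium with trace metals, 5 g/L acetate and one dose of 0.88 g/L aspartate, which gets growth started with much less background.

2. I will add vitamins, in mg/L: thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.

3. I will compare one construct in our host and in a derivative lacking ldhA and adhE. That background can help even with good aeration.

4. Precultures get two passages in production medium. I will harvest during exponential growth, wash, inoculate at OD600 0.5 and grow at 30°C.

5. My first plate will titrate aspartate, including zero, with and without acetate. I want the lowest dose that preserves net production, remembering that half the standard amount may barely allow growth.

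6. Each variant then gets paired wells. Summing acetoin and butanediol, I will calculate net yield as (diols with acetate − diols without) / acetate consumed. The GC must resolve differences around a net titer of roughly 0.25 g/L.

7. I will check that doubling aspartate raises only the background, and that diols keep accumulating after it is gone.

8. The best variants will go into a reactor at pH 7, with pulses of acetate alone back to 4 g/L.

The recipe has limited replication and no isotope tracing behind it, and aspartate's mechanism is unknown. I will let that first plate tell me whether it suits our strain in these wells.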